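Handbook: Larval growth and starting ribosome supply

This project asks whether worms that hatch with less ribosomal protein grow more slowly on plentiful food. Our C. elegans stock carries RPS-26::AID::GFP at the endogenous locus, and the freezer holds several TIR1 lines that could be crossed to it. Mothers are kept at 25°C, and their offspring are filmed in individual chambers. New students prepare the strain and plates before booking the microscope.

1. Make the tag and sun-1p::TIR1 homozygous first. This driver covers germline and early embryo, whereas gld-1p can leave hatchlings unchanged even at 1 mM auxin.
2. Give L4 mothers 250 µM IAA for 24 hours, keeping untreated siblings because tagging affects size.
3. Confirm a 10-15% drop in background-subtracted GFP per area at hatching. Driver evidence is limited, so this check matters. If high doses do nothing, change drivers.
4. Measure growth without auxin 2.5-6 hours after hatching, because protein and growth largely recover during L1.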